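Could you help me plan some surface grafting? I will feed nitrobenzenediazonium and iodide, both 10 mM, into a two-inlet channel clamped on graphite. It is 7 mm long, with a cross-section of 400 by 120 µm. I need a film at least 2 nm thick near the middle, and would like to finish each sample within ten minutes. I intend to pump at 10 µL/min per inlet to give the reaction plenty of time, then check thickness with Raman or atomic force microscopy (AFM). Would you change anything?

Yes, raise the flow to 50 µL/min per inlet. In a run of several minutes, 10 µL/min leaves only a monolayer, about 1 nm, whereas 50 gives about twice that in the middle of the channel. At slow flow, iodine formed in the reaction may accumulate and destroy the aryl radicals, or the film may pack into a flatter, denser layer. Very fast flow, at 600 µL/min, also leaves a monolayer.

1. Keep both solutions at 10 mM and set each pump to 50 µL/min. Your channel holds about 0.34 µL, so the combined 100 µL/min gives roughly 0.2 seconds of residence. The true peak could lie somewhat to either side, but this setting beats both extremes.

2. Use your full ten minutes, which takes 0.5 mL of each solution. About five minutes gives 2 nm, and growth slows after the first layer, so expect only a little margin from the extra time. Reaching 3 nm takes about two hours.

3. Mark the inlet end and the iodide side before unclamping. At this flow, thickness rises and then falls along the channel and is lowest on the iodide side, so always measure on the centreline, halfway along.

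4. Scratch through to bare graphite there and take the step height by AFM. Leave Raman out of the thickness check, as the D/G ratio hardly changes between places of different thickness.

5. Inspect the images for holes. Even after an hour, intermediate flow leaves holes tens of nanometres wide. If continuous coverage turns out to matter more than speed, use 10 µL/min for a full hour, by which time slow flow has nearly caught up and gives a dense film of about 2 nm with no holes visible by AFM.

For your present target, start with ten minutes at 50 µL/min, and lengthen the run if the step falls short.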